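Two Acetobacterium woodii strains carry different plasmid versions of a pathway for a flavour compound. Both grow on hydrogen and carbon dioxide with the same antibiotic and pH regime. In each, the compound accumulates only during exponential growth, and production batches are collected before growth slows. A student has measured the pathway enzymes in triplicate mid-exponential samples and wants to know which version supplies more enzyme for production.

**1. When can exponential samples favour the wrong strain?**

They can do so when production continues as growth ends. Strains with equal enzyme levels early on may separate later, and antibiotic selection does not guarantee that a plasmid keeps expressing. For such a process, a single harvest belongs at the start of stationary phase.

**2. Does this student need to harvest again?**

No. The compound is made only during exponential growth, and the batches end before the plateau. Enzyme levels in stationary phase therefore contribute nothing to the yield. The existing samples cover the productive period and were taken under matched conditions.

**3. How should the student make the comparison?**

The student should use peptide standards to express each enzyme as nanograms per microgram of soluble protein, then add the values for each operon and for the entire pathway. The subtotals reveal any weak operon behind a healthy total. Differences between strains should be judged against the scatter among replicates. Final titers provide the check, and they settle the choice if the rankings conflict.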